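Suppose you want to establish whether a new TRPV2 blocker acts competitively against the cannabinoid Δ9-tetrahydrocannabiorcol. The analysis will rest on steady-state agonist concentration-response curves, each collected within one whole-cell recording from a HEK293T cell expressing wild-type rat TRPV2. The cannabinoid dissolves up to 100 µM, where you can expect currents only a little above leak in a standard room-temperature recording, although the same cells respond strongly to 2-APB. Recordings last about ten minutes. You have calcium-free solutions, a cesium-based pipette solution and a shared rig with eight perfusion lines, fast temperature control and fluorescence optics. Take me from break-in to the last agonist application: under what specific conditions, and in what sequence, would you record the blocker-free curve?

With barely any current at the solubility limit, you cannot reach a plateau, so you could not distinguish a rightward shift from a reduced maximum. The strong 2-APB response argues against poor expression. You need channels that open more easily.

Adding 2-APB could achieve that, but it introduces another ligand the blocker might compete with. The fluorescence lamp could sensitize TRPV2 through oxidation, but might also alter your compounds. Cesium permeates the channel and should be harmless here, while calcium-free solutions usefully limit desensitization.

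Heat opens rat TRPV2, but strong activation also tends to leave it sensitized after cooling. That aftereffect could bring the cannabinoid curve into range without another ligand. Would sensitization be enough, though? Your analysis assumes equilibrium at every dose, so the current must finish rising several times within one short recording. Extra amplitude does not promise that.

General principles suggest that warmth could speed things up, but they cannot say whether you will need it. The answer comes only from experimental results with this channel and agonist, and from small numbers of cells. Primed channels cooled to room temperature tend to respond strongly but creep upward for minutes, and unprimed ones respond weakly even when warm. One long application to a primed pilot cell would show the settling time on your rig.

I would therefore combine priming with warm recording. After break-in, dialyze for a minute at minus 70 mV in calcium-free, drug-free solution. Heat once at 5 °C/s to roughly 60 °C, looking for the steep inward current that shows the threshold was crossed. Bring the perfusate to a constant 42 °C and measure the new baseline. Then step through 10, 30, 60 and 100 µM at matched DMSO, letting each reach a plateau, and fit the baseline-subtracted currents.

I am fairly confident this will give a usable steady-state curve, though the solubility ceiling may limit how large a blocker shift you can follow.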